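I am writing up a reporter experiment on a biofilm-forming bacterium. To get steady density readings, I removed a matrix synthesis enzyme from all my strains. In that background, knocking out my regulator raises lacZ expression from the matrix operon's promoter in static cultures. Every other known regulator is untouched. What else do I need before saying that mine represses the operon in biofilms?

You need the same comparison with the enzyme present. Losing a synthesis step can itself change a regulator's influence, so your increase might shrink to almost nothing in matrix-producing cells. How common this is remains unknown, which is why you should measure it.

Run reporter-bearing wild type and the regulator-only knockout beside your current pair, using replicate static cultures. Break up each whole culture and make sure repeat samples agree. Use 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600), or switch every strain to thorough lysis and protein normalization if clumps survive.

Show the ratio and absolute difference for both pairs, along with the interaction from a two-way ANOVA on logged activities.

If the matrix producers show a meaningful rise too, your claim stands. Otherwise, remake the strains to exclude stray mutations. An increase that returns only without the enzyme belongs in the paper as background dependent, with no claim about normal biofilms. Then use deletions and reporters to look for another matrix component that your regulator controls.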